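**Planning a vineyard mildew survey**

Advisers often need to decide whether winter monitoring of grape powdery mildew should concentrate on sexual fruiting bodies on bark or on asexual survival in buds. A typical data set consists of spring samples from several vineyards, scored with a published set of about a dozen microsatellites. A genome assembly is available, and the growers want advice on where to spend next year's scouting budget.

The advice depends on whether the spring population shows signs of recombination. This is commonly assessed with the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k))

The terms refer to distances between isolates at loci j and k, summed over all locus pairs.

Entering every published marker as its own locus is unsafe. In the pine needle fungus *Lecanosticta acicola*, for example, MD1 contains MD11 and MD6 shares sequence with MD10, so ten markers supply no more than eight independent loci. Overlapping markers covary even in a randomly mating population, while the permutation test assumes that they are free to separate. A similar overlap in a mildew panel could send scouts to the buds for the wrong reason. Use the following order of work.

1. **Locate the markers.** Align primers or flanking sequences to the assembly, and group those that are nested, overlapping or adjacent. Remember that different contigs can belong to one chromosome.
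2. **Retain one per group.** Favor dependable scoring, followed by complete data and then diversity. This is the decisive step, because neither clone correction nor additional sampling removes the bias.
3. **Rebuild the genotypes.** Use only retained markers, make sure the genotype accumulation curve levels off, and then clone-correct.
4. **Test for association.** Run poppr's `ia` with 999 permutations before and after correction. The corrected result is the primary one.
5. **Substitute the omitted partners.** The conclusion should be stable. Significance confined to runs containing both partners indicates redundancy.

With enough distinct genotypes, a result compatible with random mating supports including fruiting bodies in the survey. Persistent association makes asexual survival worth investigating, but it can also arise from pooled lineages or recent admixture. Test lineages separately where sample sizes allow, and check any ancestry claim with genome-wide SNPs, since a small panel may miss admixture.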